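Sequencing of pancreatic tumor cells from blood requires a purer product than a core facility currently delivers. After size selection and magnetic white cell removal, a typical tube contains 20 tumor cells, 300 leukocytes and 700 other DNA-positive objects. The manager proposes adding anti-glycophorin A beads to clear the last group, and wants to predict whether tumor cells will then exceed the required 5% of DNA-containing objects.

The prediction follows from what each step selects. Size selection admits sufficiently large objects, whether or not they are whole cells. Beads remove only those displaying the target antigen. A bare nucleus can therefore survive both steps, carrying its DNA into the tube. Write the background as

B = N + L + E + M + U,

for bare nuclei, leukocytes, erythroblasts, megakaryocytes and unclassified events. With T tumor cells and perfect erythroblast removal,

Purity = T / (T + B − E).

Assuming E = 700 gives 20/320, or about 6%. Yet N can be the largest term, around two thirds of the unstained objects. In that case E is at most about 230, and purity reaches only about 2.5%. The decision depends on separating N from E, which requires a positive signal for each.

1. Label nuclear envelope glycans with fluorescent concanavalin A. Include a DNA dye, tumor markers, CD45/CD16, glycophorin A and CD41, and acquire brightfield images.
2. Since other membranes also bind lectin, calibrate its cutoff with intact cells and isolated nuclei. For fixed material, try labeling before fixation and confirm that the distinction holds.
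3. Exclude tumor-marker-positive events to obtain B. Requiring the other three stains to be negative, count N by lectin, L by CD45/CD16, E by glycophorin A and M by continuous CD41 with matching morphology. Ignore punctate CD41 from platelets. The remainder is U.
4. Report each term per input milliliter and divided by B. Coverage, 1 − U/B, can exceed 90%. If it is much lower, reexamine staining and cutoffs.
5. Check that objects in N lack cytoplasm, and treat healthy blood identically.
6. Insert the measured E into the purity formula before buying beads.

The two-thirds figure is weakly supported and depends on patient and process, so measure several of your own samples. The stain also leaves the origin of the nuclei unknown, so this purity need not equal the tumor DNA fraction.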